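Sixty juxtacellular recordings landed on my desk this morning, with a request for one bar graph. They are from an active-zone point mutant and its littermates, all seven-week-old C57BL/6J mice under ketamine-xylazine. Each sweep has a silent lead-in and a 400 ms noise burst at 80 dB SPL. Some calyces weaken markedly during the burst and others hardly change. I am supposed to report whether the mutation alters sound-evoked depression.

Before averaging, I need each cell's spontaneous rate. Fast-firing cells probably enter the burst already depressed, so they can look flat in either genotype. Including them in one bar could substantially shrink a real difference. Young C57BL/6J was the right choice, since 129S2 × C57BL/6J hybrids fire about twice as fast, but even here I expect only a third to a half of cells below 20 Hz.

I will count spikes in the lead-ins and measure each EPSP's maximum rate of rise, avoiding the peak where the spike intrudes. Then I will divide the mean for the burst's last 50 ms by the lead-in mean and plot this against spontaneous rate.

The genotype comparison gets two panels, below and above 20 Hz, with the quiet cells carrying most weight. Quiet controls should sit near 0.6. I will also verify similar spontaneous and evoked rates across genotypes, because extra background firing can pass for weaker depression. If quiet cells are too few, I will request more recordings before calling the mutation harmless.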